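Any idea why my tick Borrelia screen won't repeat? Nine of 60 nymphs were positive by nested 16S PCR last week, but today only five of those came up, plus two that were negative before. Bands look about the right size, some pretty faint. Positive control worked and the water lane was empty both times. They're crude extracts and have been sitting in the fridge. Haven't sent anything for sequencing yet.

Most likely some extracts are near the detection limit, so a given aliquot may or may not contain amplifiable Borrelia. That would explain both the losses and the gains, and a strong positive control wouldn't reveal it. For now, treat the five repeaters as probable positives and the other six as unresolved.

I'd sequence the products from all eleven first, including last week's if you kept them, then work through these causes:

- Low copy number gives real Borrelia sequences that come and go between replicates. Run triplicates, ideally from purified, concentrated DNA.

- Inhibition or degradation is plausible in refrigerated crude extracts and could explain the four losses. Spike a little positive control into neat and 1:10 extract. Rescue by dilution indicates inhibition, so clean up on a column or add BSA at about 0.4 µg/µl. A weak tick mitochondrial 16S PCR without inhibition suggests poor DNA.

- Nonspecific amplification gives mixed reads or other bacteria, even from bands of about the right size. Raise the annealing temperature by 2 to 3 °C or change target.

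- Sporadic carryover is common in nested PCR, and one clean water lane doesn't exclude it. Suspect it if new positives sat beside strong ones or match your control, although 16S is too conserved for a match to prove it. Put a blank after every five to eight samples through both rounds, and open first-round tubes away from the setup area.

Aliquot and freeze the extracts today, at -20 °C or below. Then retest the eleven and about ten negatives with an independent assay, preferably a probe qPCR for 23S or flaB, which avoids opening tubes between rounds. Late Cq values, around 35 or higher, would support low copy number. Include a dilution series of your control to establish the detection limit.

Decide your rule beforehand, such as requiring two targets or a confirmed sequence, and report any remaining samples as equivocal.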